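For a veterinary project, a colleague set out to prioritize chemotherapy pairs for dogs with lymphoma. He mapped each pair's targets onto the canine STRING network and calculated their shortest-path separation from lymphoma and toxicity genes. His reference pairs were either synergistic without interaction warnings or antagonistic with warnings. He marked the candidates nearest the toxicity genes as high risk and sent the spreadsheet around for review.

The risk labels should be withdrawn. In human cancer networks, synergistic pairs lacking warnings tend to be the closer group to toxicity genes as well as disease genes. His ranking could therefore be backward. Whether this carries over to dogs is uncertain, so he should first compare the distances of his two reference groups.

He should then score preferential reach. On edges scoring above 400, he can iterate p ← 0.5Wp + 0.5p₀ until stable, where W is the normalized adjacency matrix and p₀ is spread evenly over a pair's targets. After excluding those targets, he should sort the probabilities and cut the list where the curve lies farthest from its end-to-end line. The upper portion goes into positive-tailed, preranked enrichment against separate lymphoma and toxicity sets of 5–500 genes.

Rank-sum tests on the normalized scores, read in both directions, will show whether synergistic pairs favor lymphoma genes while adverse pairs favor general toxicity and liver injury genes. Heart and nerve toxicity sets may stay reversed and need checking for shared lymphoma genes. Because his references tie synergy to safety, candidates still need direct safety testing.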